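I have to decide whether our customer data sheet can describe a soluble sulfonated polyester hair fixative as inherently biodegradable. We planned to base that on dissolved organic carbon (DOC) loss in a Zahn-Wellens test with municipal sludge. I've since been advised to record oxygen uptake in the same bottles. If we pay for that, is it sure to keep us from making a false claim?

Yes, a valid run catches the false pass that matters here. A soluble sulfonated polyester can clear the 3-hour adsorption check and exceed 70% DOC removal although oxygen uptake shows only about a third biodegraded. Carbon that adsorbs, precipitates or enters cells without being oxidized consumes no oxygen, so the measurement exposes all three. It won't tell you where that carbon is, but your claim doesn't depend on that.

Order 28 days in sealed pressure-sensor bottles with NaOH traps, about 100 mg/L washed solids and 2.5–4 mg solids per mg DOC. Specify enough headspace oxygen for the fixative plus 1–1.3 mg per mg solids, along with duplicates, blanks, a reference and toxicity controls. Get initial and final DOC from that same set.

Divide blank-corrected uptake by theoretical or measured chemical oxygen demand. Don't expect 100%, since some carbon becomes biomass. Print the claim if the result reaches 60%. Below that, with oxygen confirmed not to be limiting, leave the claim off and list the DOC figure as removal.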